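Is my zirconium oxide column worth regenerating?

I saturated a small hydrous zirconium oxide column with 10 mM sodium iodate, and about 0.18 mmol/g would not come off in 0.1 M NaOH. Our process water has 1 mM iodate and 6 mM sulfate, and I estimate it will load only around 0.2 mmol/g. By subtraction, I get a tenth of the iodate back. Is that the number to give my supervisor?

No, you will probably get nearly all of it back. Your subtraction assumes that a fixed set of irreversible sites fills first. In fact, both the amount and the share left behind change with loading conditions. The residue from strong, pure iodate is largely absent with feeds like yours, perhaps because sulfate competes for those sites as well.

Saturate fresh oxide with your process water, rinse briefly, strip exhaustively with 0.1 M NaOH, and report released divided by bound. Run several cycles with 0.1 M HCl reconditioning between them, since the first can fall short.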